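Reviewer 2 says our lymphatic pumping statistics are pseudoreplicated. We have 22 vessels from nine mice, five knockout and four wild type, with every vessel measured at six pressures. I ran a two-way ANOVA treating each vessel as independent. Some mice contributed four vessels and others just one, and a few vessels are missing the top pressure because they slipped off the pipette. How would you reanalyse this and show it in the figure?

The reviewer is right, because genotype belongs to the mouse, so your sample size for that comparison is five versus four. I'd fit a linear mixed model with genotype, pressure and their interaction as fixed effects, and random intercepts for mouse and for vessel within mouse. Treat pressure as categorical, since pumping curves are rarely linear. In R, with lmerTest, that is `lmer(y ~ genotype * factor(pressure) + (1 | mouse/vessel), data = d)`.

Use Kenward-Roger degrees of freedom, which matter with only nine animals. Test genotype and the interaction, then use emmeans for differences at each pressure, with 95% confidence intervals and Holm-adjusted p values. Check the residuals, and consider a log transform if their spread grows with the mean and there are no zeros. If mice differ visibly in curve shape, add a mouse-by-pressure random effect so the interaction isn't overstated. Keep the mouse term even if its variance is estimated as zero.

The model handles unequal vessel numbers and missing pressures, so keep the incomplete vessels and don't impute. It does assume that slipping is unrelated to the value you would have measured, so report losses by genotype and repeat the analysis without the top pressure. As a simple cross-check, average vessels within each mouse and run a repeated-measures ANOVA on the five complete pressures, with Greenhouse-Geisser correction. That is also a defensible fallback if the model won't fit.

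In the figure, plot the response against pressure, with a thin line for each mouse's mean and the model's genotype means and confidence intervals on top. Individual vessels can go in a supplementary panel, coded by mouse. Give both mouse and vessel numbers in the legend, including those at the top pressure.

Tell the reviewer that you agree and have reanalysed every pumping outcome this way. Some p values will probably rise, so lead with effect sizes and soften any claim that no longer holds.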